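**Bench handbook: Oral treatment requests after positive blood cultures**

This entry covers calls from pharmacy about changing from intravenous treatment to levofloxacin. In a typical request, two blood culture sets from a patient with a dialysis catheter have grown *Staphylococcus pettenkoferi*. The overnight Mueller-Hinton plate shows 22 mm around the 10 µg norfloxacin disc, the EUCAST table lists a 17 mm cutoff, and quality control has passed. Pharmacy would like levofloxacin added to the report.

1. Compare the diameter with this species' usual 36 mm, because resistant isolates can pass at 22–25 mm.
2. Withhold levofloxacin below roughly 30 mm. This trigger rests on little evidence, so check it against local results.
3. Measure the levofloxacin minimum inhibitory concentration (MIC), since a reduced zone alone does not prove resistance. For bloodstream infections, consider this at any diameter.
4. Read an MIC above 1 mg/L as resistant (EUCAST version 15). Verify it by a second method, because confirmed resistance overrides the disc.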